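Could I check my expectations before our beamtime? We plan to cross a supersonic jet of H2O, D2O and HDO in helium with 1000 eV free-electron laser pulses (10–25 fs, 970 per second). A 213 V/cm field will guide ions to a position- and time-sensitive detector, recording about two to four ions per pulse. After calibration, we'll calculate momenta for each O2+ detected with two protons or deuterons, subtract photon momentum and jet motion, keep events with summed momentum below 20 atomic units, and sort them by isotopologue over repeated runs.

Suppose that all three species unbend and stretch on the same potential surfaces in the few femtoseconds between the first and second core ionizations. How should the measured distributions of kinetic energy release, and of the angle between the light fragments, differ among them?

On shared potential surfaces, the isotopologues feel the same forces but accelerate differently. A deuteron needs roughly 1.4 times as long as a proton to follow the same path, whereas the delay between ionizations is set by the same pulse. H2O therefore stretches and unbends further before the second ionization, leaving less Coulomb energy for the final explosion.

False coincidences might not cancel between species, because deuterons carry more momentum and face a relatively tighter cut. However, with light-fragment momenta of roughly 50–70 atomic units, a randomly oriented substitute falls within 20 units of the required vector only about 2–4% of the time. At two to four ions per pulse, there are few wrong combinations to try. The surviving background should be modest, capable of affecting sparse tails but unlikely to reverse shifts in the main distributions.

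The comparison also changes oxygen's share of the recoil, so even identical starting geometries give slightly different final momentum angles. This matters when converting those angles to bond angles, but cannot mimic the energy shift, since an instantaneous explosion from the same geometry releases the same total energy for every isotope.

The expected ordering of mean kinetic energy release is therefore D2O highest, HDO intermediate and H2O lowest, with substantial overlap. H2O should show the strongest low-energy tail and the most weight at large angles, towards 180°, while D2O stays more concentrated near the prompt-explosion values. HDO should be broadly intermediate in angle too, but will break asymmetrically because its O–H bond stretches faster.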